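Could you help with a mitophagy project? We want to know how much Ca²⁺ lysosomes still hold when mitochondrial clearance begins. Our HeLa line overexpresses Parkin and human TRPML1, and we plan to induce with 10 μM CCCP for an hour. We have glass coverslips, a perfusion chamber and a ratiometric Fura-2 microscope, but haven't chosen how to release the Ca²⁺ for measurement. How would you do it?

People often fret that stressed cells load dye differently, but ratiometric recording largely takes care of that.

What should guide your choice is whether the induction touches the route by which you empty the compartment. The height of a release signal depends on the ease of exit as well as on the amount inside. When a pretreatment eases the exit, a partly drained compartment can give a bigger signal than a full one.

With your line, the tempting route is TRPML1, opened with ML-SA1. However, CCCP raises reactive oxygen species, which keep that channel more willing to open. An agonist measurement would overstate the remaining Ca²⁺, and might persuade you that lysosomes fill up at the start of mitophagy.

In overexpressing cells, this treatment lowers the response to GPN, which bypasses TRPML1, and yet raises the ML-SA1 peak. The likely explanation is that the channel leaks throughout the hour, while its heightened opening more than compensates for the lost Ca²⁺. So use GPN for your estimate, in Ca²⁺-free solution with 1 mM EGTA, and report the baseline-subtracted peak relative to vehicle. Call it approximate, since the ER can contribute. Give ML-SA1 to separate sister coverslips, at a dose that leaves room for an increase, and normalize it in the same way. If it rises as GPN falls, take that as a sign of continuing TRPML1 activity, and keep the two numbers separate.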